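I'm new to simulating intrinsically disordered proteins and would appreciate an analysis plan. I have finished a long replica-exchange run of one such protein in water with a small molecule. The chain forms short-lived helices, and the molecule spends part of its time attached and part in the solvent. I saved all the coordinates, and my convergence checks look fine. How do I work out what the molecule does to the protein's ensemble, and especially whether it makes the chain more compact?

Your most important next step is a second simulation containing no ligand. It is tempting to use your existing unbound frames as the free protein, but their radius of gyration (Rg) can be around 1 Å too large even when a run appears converged. That can account for an entire apparent compaction. One proposed reason is that the ligand captures compact conformations and leaves a poorly sampled, extended remainder. The evidence is narrow, and the size and direction of the offset may differ for your protein.

1. Run the protein alone (apo) with the same force field, box and temperature ladder, for a comparable time. Until then, the ligand's effect is undetermined.

2. In the unscaled replica of the ligand run, label a frame bound if any protein and ligand heavy atoms are within about 6 Å.

3. Calculate ΔRg = Rg(bound) − Rg(apo). Estimate each error by blocking, and combine them as √(σ_bound² + σ_apo²). A difference within error means no detectable change in mean size. For the net effect at your simulated concentration, compare all frames with apo.

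4. Report Rg(unbound) − Rg(apo). At full equilibrium in a large box it should vanish, so a mismatch suggests limited sampling or residual perturbation. If it rivals the bound–unbound gap, that gap does not demonstrate compaction. Independent repeats will show whether it persists.

5. Measure helicity, because compact helical states can become more common while mean Rg stays put. Use Sα = Σ(1 − x⁸)/(1 − x¹²), summed over six-residue windows, where x is the window's RMSD from an ideal helix divided by 0.8 Å. Plot F = −RT ln P(Rg, Sα) for the apo and bound ensembles.

6. Define a compact helical state with an Sα threshold just above the main apo minimum and an Rg threshold around the compact basin. Compare its populations with errors, and vary both thresholds.

Present any shift as a prediction of your force field until experiments confirm it.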